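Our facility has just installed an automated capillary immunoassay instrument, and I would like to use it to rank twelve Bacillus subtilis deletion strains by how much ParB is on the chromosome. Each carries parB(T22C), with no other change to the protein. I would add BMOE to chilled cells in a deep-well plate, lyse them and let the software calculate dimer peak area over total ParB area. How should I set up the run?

The capillaries would measure the same thing as a gel, namely the share of ParB caught with its gate closed. Expect that to be near background even in your parent strain. Much of the ParB in partition complexes apparently has an open gate, and a better detector cannot count it as dimer. Adding E78Q would raise the peak, but that protein closes largely without parS, so the ranking would still not reflect loading.

Use the instrument to check total ParB levels, and rank the strains by ChIP-qPCR. Fix replicate cultures with formaldehyde, including a strain lacking parS, then shear and precipitate with anti-ParB serum. Calculate recovery relative to input at every parS site, its flanks and a distant locus, and subtract the baseline from the strain lacking parS.

For totals, follow with ChIP-seq, preferably with a spike-in. Integrate background-subtracted signal across each full enriched region, because a deletion could lower a peak simply by broadening it. Confirm these relative occupancies by imaging the share of fluorescent ParB in foci.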